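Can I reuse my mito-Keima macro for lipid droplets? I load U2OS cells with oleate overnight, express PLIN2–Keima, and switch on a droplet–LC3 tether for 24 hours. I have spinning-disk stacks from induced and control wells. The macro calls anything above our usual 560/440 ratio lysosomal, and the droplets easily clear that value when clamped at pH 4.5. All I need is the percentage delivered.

Keima reports acidity, and lysosomes stuffed with droplets can become less acidic. Your macro could therefore miss the most in induced wells, while the clamp still passes because it overrides lysosomal pH.

This rests mainly on engineered cell lines, so test yours. Add tagged LAMP1 and a lipid stain, and score enclosure in three dimensions. Per condition, measure the positive fraction among enclosed (s), free (b) and all (p) droplets. Report (p − b)/(s − b), or enclosure counts when s approaches b.

Also assay surface LAMP1 and secreted triglyceride, since exocytosed droplets vanish from your count.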